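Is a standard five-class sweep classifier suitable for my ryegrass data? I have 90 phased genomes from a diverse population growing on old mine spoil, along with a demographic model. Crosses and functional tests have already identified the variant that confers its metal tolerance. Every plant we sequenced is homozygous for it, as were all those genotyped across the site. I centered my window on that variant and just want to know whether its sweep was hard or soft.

Go ahead with the five classes. Extra partial-sweep classes matter when an allele is still rising, because a model trained on completed sweeps tends to mistake a centered, incomplete hard sweep for a linked region. All your plants are homozygous, so your sweep has finished and fits the usual training.

Simulate hard, soft, hard-linked, soft-linked and neutral windows under your demography, about 2,000 apiece, then train and classify your window. Reported performance is mixed across systems, so use independent simulations to see how often hard and soft get swapped in yours.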